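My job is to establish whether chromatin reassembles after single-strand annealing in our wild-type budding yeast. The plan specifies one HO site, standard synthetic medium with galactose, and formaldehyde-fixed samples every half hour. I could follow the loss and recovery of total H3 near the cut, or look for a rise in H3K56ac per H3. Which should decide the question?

The second sounds more specific, but it judges a process by a label that can be lost along the way. Such a reading is gain minus loss, and can stay unchanged during heavy traffic. Fly cells taking up fluorescent dextran show this: a drug that slows both entry and exit seems to do nothing after long labelling. For me, the gain is acetylated H3 and the loss is deacetylation, so restored chromatin could look as though it had never been rebuilt.

I'll let total H3 decide, since it counts histones with or without the mark. H3K56ac per H3 stays about level at these breaks, probably because sirtuins clear it too fast for it to accumulate. If we also want evidence that the histones are new, I'll split the culture and give half 25 mM nicotinamide before reassembly starts, maintaining it throughout. I'll include an uncut locus and add samples around the first appearance of repair product, because even then the mark rises only briefly.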